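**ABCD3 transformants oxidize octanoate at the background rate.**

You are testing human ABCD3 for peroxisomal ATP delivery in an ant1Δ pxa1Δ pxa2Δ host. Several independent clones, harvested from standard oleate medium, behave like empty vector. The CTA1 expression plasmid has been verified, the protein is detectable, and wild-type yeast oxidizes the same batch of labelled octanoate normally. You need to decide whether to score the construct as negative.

Replace the overnight oleate culture with growth on 2% ethanol at 28°C, omitting all fatty acids and Tween 80. Enough β-oxidation capacity will remain. Oleoyl-CoA made from oleate is an ABCD3 substrate that appears to compete with ATP, so an active transporter can look silent even after washing. Repeat the measurement against vector cells grown the same way before scoring anything. The mechanism has not been demonstrated directly, so check whether restoring oleate reduces any gain, and confirm a positive result with an ATP sensor targeted to peroxisomes.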